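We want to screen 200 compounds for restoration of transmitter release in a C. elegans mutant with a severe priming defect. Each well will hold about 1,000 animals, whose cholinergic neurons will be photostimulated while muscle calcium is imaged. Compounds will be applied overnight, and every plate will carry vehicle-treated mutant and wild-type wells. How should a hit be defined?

The screen will infer repair of one stage from the performance of a later one. If the later stage manages on a small share of its usual input, damaged and healthy systems look alike, and repair is invisible too. Ageing mouse ears offer a comparison: their sound emissions can stay almost youthful despite extensive loss of the hair cells responsible, possibly because the survivors are enough.

Here the reassuring output is the calcium peak. Probably because its muscle becomes more excitable, a priming mutant can match wild type with almost no evoked current. Ranking compounds by peak height could therefore discard real rescuers.

The defect appears as earlier fatigue, so define hits by the decline. Stimulate for about 120 seconds, subtract the blue-light offset, and normalise each trace to its peak. Average a late window, initially 90–120 seconds, and calculate rescue as (treated mutant − vehicle mutant)/(vehicle wild type − vehicle mutant). Accept compounds that reproducibly move toward wild type by more than three standard deviations of vehicle scatter. Check peak height and timing, since weak or delayed responses can look sustained. This hit rule is untested, so validate it on fresh controls before screening.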